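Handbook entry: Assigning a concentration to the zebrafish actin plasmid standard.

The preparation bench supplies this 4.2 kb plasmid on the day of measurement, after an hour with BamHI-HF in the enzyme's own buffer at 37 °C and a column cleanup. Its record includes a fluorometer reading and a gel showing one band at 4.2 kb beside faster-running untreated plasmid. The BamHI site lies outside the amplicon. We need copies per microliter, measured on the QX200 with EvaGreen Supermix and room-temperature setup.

Room-temperature setup causes trouble when an enzyme is expected to cut inside the supermix, where BamHI-HF can leave plasmid mostly supercoiled. This plasmid was cut beforehand, and its gel shows that it is linear. Follow the ordinary procedure without further enzyme or incubation.

1. Estimate the stock concentration from the fluorometer reading. One nanogram of this plasmid contains about 220 million copies, which tells you how far to dilute.
2. Make fresh serial dilutions in low-binding tubes to roughly 10,000 and 1,000 copies per microliter. These levels leave plenty of negative droplets, and fresh preparation avoids losses during storage.
3. Assemble 22 µL reactions with 11 µL of 2× supermix, primers at their validated concentration, 2 µL of template and water. Prepare each dilution in triplicate to show pipetting variation, and include no-template wells to reveal contamination or primer products.
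4. Mix thoroughly and generate droplets from 20 µL of each reaction with EvaGreen droplet oil. Transfer them slowly, because they are fragile before cycling.
5. Seal the plate, run the assay's validated cycling program and read the droplets. Exclude wells with fewer than 10,000 accepted droplets, since low counts reduce precision and can signal poor handling.
6. Set the threshold between the negative and positive clusters. The software calculates concentration as −ln(fraction of negative droplets) divided by droplet volume, which allows for droplets that received several molecules by chance.
7. Multiply the reported concentration by 11, because the template made up one eleventh of the reaction, and then by the dilution factor. Check that both dilutions give similar stock values, as disagreement suggests a dilution error.
8. Record the mean and the date. Use working dilutions within four days, or remeasure the stock and dilute afresh, because dilute plasmid can lose measurable copies even when frozen.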